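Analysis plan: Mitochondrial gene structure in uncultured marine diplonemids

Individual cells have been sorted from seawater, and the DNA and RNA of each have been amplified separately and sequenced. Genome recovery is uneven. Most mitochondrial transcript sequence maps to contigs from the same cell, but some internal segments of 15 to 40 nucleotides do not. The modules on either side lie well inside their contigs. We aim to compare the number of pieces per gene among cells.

Each unmapped segment borders located modules whose genomic flanks are available. Those flanks will be examined first, because dense A-to-I and C-to-U editing near module ends cuts alignments short. Attributing every segment to a mini-module lost during amplification would make heavily edited genes seem more fragmented.

For both neighbours, we will retrieve a flank somewhat longer than the segment, in transcript orientation. We will convert G to A and T to C in genome and transcript, then extend each alignment without gaps. An extension will qualify only if the unconverted sequences differ by genomic A to cDNA G or genomic C to cDNA T. Very short extensions will remain uncertain, since the chance of matching L converted bases is 0.5^L at equal base frequencies.

Accepted extensions will change boundaries but not counts. DNA reads will be checked for variants, and residual junctional T runs will be logged as possible appended uridines. Remaining segments will be sought in all contigs and reads under the same rules. Those still unplaced will be reported as unassigned, since their chromosomes may be unsampled.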